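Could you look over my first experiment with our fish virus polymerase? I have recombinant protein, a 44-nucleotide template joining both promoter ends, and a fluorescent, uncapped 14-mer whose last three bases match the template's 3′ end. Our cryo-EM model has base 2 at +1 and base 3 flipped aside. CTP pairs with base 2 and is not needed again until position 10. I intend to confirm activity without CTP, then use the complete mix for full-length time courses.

Before the time courses, order a 13-mer lacking your primer's last base. It will end opposite +1, whereas the 14-mer relies on a base the protein has moved aside. Your activity check could pass and every time course still fail, because CTP probably outcompetes a badly seated primer.

First, compare both primers without CTP. Each should stall at 20 nucleotides, from 14 + 9 − 3 or 13 + 9 − 2. Bands about two longer may be misincorporation.

Next, supply CTP so that all four NTPs are present. Keep the primer whose product lengthens, and drop one whose product disappears. Two long bands about ten nucleotides apart may reflect stopping at, or reading through, the bound 5′ hook.

Alongside, use radiolabelled NTP to test no primer and a dinucleotide complementary to bases 1 and 2. The dinucleotide separates an initiation problem from dead protein. An empty unprimed lane does not clear CTP, which can bind without yielding RNA.

This advice rests on qualitative gels with a single polymerase, so do test both primers.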